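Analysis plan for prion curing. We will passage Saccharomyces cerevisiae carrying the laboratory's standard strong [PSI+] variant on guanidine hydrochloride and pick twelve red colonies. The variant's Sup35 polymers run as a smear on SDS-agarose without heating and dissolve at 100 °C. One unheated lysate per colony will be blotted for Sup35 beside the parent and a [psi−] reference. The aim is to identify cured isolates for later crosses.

The customary reading takes the absence of an unheated smear to mean the absence of amyloid, which fails when polymers cannot enter the gel without heating. The YFP-tagged N domain of Ogataea methanolica Sup35, expressed in S. cerevisiae, gives a smear only after boiling. Since other uncharacterized domains could conceivably do the same, a negative call on one requires two aliquots, one kept for 7 minutes at room temperature and one boiled for 7 minutes.

The variant being cured here already has a known gel pattern. Its polymers migrate unheated, so a colony that retains them will show them in the planned lane. Boiling would only dissolve them. A strong monomer band in an unheated sample also shows directly that Sup35 is soluble again.

We will accept a blot if the parent gives its smear and the reference gives monomer. Lanes with neither signal will be repeated. We will run unheated samples only, and keep as cured those isolates in which a strong monomer band replaces the smear.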